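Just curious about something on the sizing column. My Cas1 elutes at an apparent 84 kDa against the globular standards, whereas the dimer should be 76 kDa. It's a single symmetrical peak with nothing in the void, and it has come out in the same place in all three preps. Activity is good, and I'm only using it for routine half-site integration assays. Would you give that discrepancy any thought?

No, that is just what I'd expect from a healthy dimer. An apparent 84 kDa is only about 10% above the predicted mass, which is within the normal error of a calibrated sizing column. Elution depends on shape as well as mass, and a Cas1 dimer isn't a compact sphere, so running slightly large is unsurprising. Any tag you haven't counted would add a little too.

With a symmetrical peak, a clear void, three matching preps and good activity, you have no reason to run anything else. Note the elution volume as a benchmark for future preps and carry on with your integration assays.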